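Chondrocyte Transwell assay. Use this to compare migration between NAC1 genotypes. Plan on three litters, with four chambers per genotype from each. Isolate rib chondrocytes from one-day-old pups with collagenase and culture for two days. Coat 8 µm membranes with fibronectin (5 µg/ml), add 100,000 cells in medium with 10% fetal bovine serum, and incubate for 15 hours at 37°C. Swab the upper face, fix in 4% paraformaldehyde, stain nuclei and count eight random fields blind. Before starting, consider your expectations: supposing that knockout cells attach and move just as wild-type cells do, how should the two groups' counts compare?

Cells settle on the membrane, attach to fibronectin and crawl through the pores. Swabbing removes those left on top, so the nuclei counted reflect the number seeded, the fraction that crossed and any division during the incubation.

Serum permits division, so could a growth difference between genotypes distort the comparison? Primary chondrocytes take roughly one to two days to double, and replated cells spend some of the 15 hours attaching and spreading. Even with no lag and a 24-hour doubling time, numbers would rise only about 1.5-fold. If one genotype grew 20% more slowly, its count would be roughly 8% lower, which is within ordinary variation between chambers. A substantial gap would require a drastic growth defect, which nothing here suggests. Seeding equal numbers also cancels any difference in expansion during the preceding two days.

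Expect approximately equal counts, with a knockout to wild-type ratio near one and no consistent direction across litters. Average the fields within each chamber, then the four chambers, and compare genotypes within each litter.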